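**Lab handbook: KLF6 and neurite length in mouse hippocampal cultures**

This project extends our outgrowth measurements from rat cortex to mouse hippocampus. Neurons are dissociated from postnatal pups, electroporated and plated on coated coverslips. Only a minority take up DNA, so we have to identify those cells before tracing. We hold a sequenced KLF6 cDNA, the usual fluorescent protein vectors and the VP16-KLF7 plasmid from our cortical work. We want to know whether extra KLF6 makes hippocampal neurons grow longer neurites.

Most people would first copy the working VP16-KLF7-2A-mCherry design and swap in KLF6. However, a relative's tolerance of 2A need not transfer. In rat cortical neurons, KLF6-2A-mCherry can lose around two thirds of the growth effect, enough to look inactive. Set up the experiment as follows.

1. **Clone untagged, wildtype KLF6, with its stop codon, into a CMV vector.** This choice matters most, because it avoids the linkage altogether. KLF6 needs no VP16 domain.
2. **Put EBFP in the same backbone.** Control cells then express an inert protein from matching DNA.
3. **Mix one part separate EGFP plasmid with four parts KLF6 or control plasmid, keeping total DNA equal.** Typically, over nine in ten green cells express both plasmids, so reporter-only cells should dilute the effect by less than a tenth.
4. **Include pups about seven days old.** In cortex, the higher baseline growth of younger neurons can obscure the benefit. The best age for hippocampus may differ.
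5. **Fix after two to three days and trace βIII-tubulin in at least 200 green neurons per condition.** Compare culture means from at least three litters, since cells sharing a culture are not independent.
6. **Immunostain for KLF6.** Green cells should have elevated levels. Adjust the ratio if many do not.

If you later need a linked reporter, run it beside untagged KLF6 and calculate retained activity from mean lengths as (linked − control)/(untagged − control). Accept only a value near one, and repeat any tagged negative with the untagged gene. Fluorescence and a correctly sized western band cannot establish full activity.

Evidence for the penalty is limited to one laboratory and one configuration, and its cause is unknown. The calculation above will show whether it applies in hippocampus. Constructs already validated for function can stay as they are.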